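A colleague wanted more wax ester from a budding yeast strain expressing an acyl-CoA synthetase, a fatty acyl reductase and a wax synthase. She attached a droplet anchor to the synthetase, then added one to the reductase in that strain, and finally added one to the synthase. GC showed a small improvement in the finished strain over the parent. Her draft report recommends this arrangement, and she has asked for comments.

The series cannot show that this arrangement is best, because the wax synthase was never anchored alone. It arrived on droplets already carrying two other fusions, and such proteins appear to compete for surface. The small gain could conceal a much larger one. Cumulative tagging also leaves crowding indistinguishable from harm to a particular enzyme.

Return to the parent and anchor only the wax synthase, since its fatty alcohol substrate strongly favors oil. Try both orientations if the enzyme tolerates them. Compare these with the parent and with the synthetase alone, facing the cytosol. Verify location by imaging and orientation by proteinase K digestion of gentle lysates, in which inward cargo should remain detectable on a blot.

Then combine whichever fusions helped, using the strongest single fusion as the benchmark. Other groups have seen both losses and roughly equal yields from co-anchoring, so this comparison is needed. If titer drops, look for reduced fusion abundance on blots and partial recovery with oleic acid, which would support competition.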